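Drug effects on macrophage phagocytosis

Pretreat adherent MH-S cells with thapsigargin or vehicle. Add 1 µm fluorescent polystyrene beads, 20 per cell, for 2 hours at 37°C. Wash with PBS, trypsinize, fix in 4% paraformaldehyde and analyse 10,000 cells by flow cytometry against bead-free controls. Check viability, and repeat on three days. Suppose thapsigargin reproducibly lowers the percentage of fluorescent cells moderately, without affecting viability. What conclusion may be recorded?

Let's follow one macrophage through the experiment. Thapsigargin blocks its ER calcium pump, and its stores drain within minutes. That inhibition is effectively irreversible, so even if we change the medium, the cell is still affected when the beads arrive. Over two hours the beads settle gradually, and each one that the cell captures can be engulfed within minutes. By the end, most firmly associated beads should be inside.

What about those still on the surface? The cytometer cannot tell them apart, and our bead-free control won't help. However, the cell now goes through a wash and then trypsin, which cuts the surface proteins holding beads while leaving ingested ones protected. Some will cling on, but a similar residue in both groups would tend to shrink the difference. To create it, surface-only cells would have to form a sizeable share of our positives and be selectively reduced by the drug. After two warm hours and trypsin, that is unlikely. A 4°C bead incubation would measure the residue if we wanted an exact effect size.

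Could the cell change its score during harvesting? It cannot digest polystyrene, the free beads have mostly gone, and a few minutes before fixation is little beside two hours of uptake. Unchanged viability also argues against death as the explanation.

We can record that thapsigargin moderately reduces the proportion of MH-S cells that phagocytose polystyrene beads over two hours, without reducing viability. Whether it acts through calcium signalling, ER stress or reduced bead capture remains open.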